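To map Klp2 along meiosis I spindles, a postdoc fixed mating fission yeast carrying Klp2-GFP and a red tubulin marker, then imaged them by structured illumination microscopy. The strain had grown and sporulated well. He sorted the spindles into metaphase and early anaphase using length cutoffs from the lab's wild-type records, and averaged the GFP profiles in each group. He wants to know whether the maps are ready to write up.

The maps rest on the assumption that tagged spindles are normal, which growth and sporulation cannot establish. Spindles with real meiosis I defects often go on to make four spores. Expect a partial klp2 loss phenotype, particularly longer metaphase spindles. Wild-type cutoffs could then place metaphase cells in the anaphase group, and even correctly staged cells might have abnormal spindles. Higher resolution fixes neither problem.

He needs live movies of tagged and untagged strains, taken at one-minute intervals through spindle breakdown. These should cover meiosis I and mitosis in both rich and mating media, so that medium and division type can be told apart. Klp2-GFP can disturb mitotic dynamics too. Starting with about twenty cells per group, he should compare length, duration and velocity during assembly, metaphase and anaphase, and score delayed bipolarity directly. Occasional delays will take more cells to detect.

He can keep maps of phases that match the control, and should confirm the rest with another validated tag. Few constructs have been characterized, so his own comparison must decide.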